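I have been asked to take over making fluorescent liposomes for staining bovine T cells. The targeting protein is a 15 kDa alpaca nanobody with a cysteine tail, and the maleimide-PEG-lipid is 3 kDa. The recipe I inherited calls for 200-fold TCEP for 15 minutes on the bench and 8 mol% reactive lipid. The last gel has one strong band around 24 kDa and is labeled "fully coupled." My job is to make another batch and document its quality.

Before copying this, I should check the mass. One lipid would put the protein at 18 kDa, whereas (24 − 15) / 3 comes to three. Where would two more thiols come from? The internal disulfide is the obvious source, since burial does not guarantee protection from TCEP. "Fully coupled" only tells me that the free protein disappeared.

I need gentler reduction and a less reactive surface. I'll keep the TCEP excess but try 5 minutes on the bench and 15 minutes on ice, desalting straight afterward. I'll halve the maleimide lipid to 4 mol% and make up the difference with methoxy-PEG-lipid. The old reduction stays in as my reference.

After quenching, and before dialysis, I'll run everything next to unmodified nanobody. I want two high numbers: conjugate as a fraction of all protein, and the 18 kDa band as a fraction of conjugate.

Only mass spectrometry would settle the count, and I don't know that extra anchors spoil staining. I'll check positive and negative cells, with and without competing nanobody.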